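It is easy to take fluorescence as proof that an added enzyme works. In tobacco lysate, a reporter that requires azido-phenylalanine lights up when supplied with the enzyme that attaches this amino acid to transfer RNA. But it also lights up without that enzyme, probably because native enzymes do the same job.

Brain slices invite the opposite mistake. A drug that drives neurotensin receptors into cells can seem feeble because many have moved inside beforehand, probably in response to peptide released during slicing. Resting the slices in a reversible blocker helps keep receptors on the surface until the test.

Each preparation apparently has its own version of the addition. The total signal then gives the addition too much credit, while the increase understates what it could do.

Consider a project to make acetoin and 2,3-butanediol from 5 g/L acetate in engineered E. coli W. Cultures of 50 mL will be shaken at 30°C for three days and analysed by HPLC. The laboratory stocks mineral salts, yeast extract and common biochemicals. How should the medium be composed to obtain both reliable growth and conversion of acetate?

Anything added to encourage growth may also duplicate the substrate, and product will then appear whether or not the substrate is used. Yeast extract, the obvious aid when acetate stalls growth, is the counterpart of the native enzymes and the released peptide. At 5–10 g/L it can yield nearly as much diol alone as with acetate, so a thriving culture may conceal a failed conversion.

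An omission control detects this, as in the lysate. Correcting it requires lowering the background, as in the slices, although here by replacement instead of blockade. The replacement is known from experiment: buffered mineral medium with trace metals, vitamins and a single 0.88 g/L dose of aspartate. Asparagine also serves, but glutamate does poorly. Choose a host lacking ldhA and adhE, even for aerobic culture, and inoculate washed cells at OD600 0.5. After deducting the diols in acetate-free flasks, expect about 0.25 g/L.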